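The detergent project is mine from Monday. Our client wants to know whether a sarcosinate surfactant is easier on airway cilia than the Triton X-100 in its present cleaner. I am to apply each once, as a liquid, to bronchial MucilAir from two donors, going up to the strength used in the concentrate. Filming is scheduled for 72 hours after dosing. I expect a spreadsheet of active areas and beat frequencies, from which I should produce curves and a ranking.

Concentrate strength could well be lethal, and that changes the job. At some killing doses of surfactant, these cultures go on returning high area or frequency values. If I simply filtered out the still fields and ranked the rest, I might recommend whichever detergent leaves the busiest-looking dead tissue. My spreadsheet needs a viability column, filled from the very inserts that go under the camera.

At 72 hours, then, medium comes off first for lactate dehydrogenase (LDH). Filming follows, then a wash, transepithelial resistance, resazurin and fixation for sections. After subtracting blanks, I'll divide each resazurin value by the vehicle average for its donor. My verdict on damage will draw on all the assays, since even a resistance under 200 Ω·cm² can come from living tissue that reseals within a week.

My first figures will show area versus viability and frequency versus viability, with every insert visible. Healthy tissue with little movement is a real ciliary effect and counts against that detergent. Poorly surviving tissue that clears the area threshold sends me back to the footage. If cilia are anchored and beating, I'll describe them as survivors in an injured culture and capture more fields where I still can. If I'm looking at drift, fragments or floating cells, I'll strike the readings.

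Finding those spurious values would prompt me to try a general filter, taking an insert out of both curves when it is below 50% viability and LDH or the sections agree. Nobody has validated that filter, and it might throw away true beating, so I'll rerun the ranking at 30%, at 70% and unfiltered. Where too few doses are left for a curve, I'll quote the highest without an effect and the lowest with one.

I will call the replacement gentler only if its survival results support that as well as its videos.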